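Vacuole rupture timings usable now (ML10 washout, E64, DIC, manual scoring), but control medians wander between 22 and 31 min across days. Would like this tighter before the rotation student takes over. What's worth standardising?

Standardise temperature first, since egress is very sensitive to it. Preheat the stage and objective for an hour, keep washes at 37 °C, and check the dish itself with a probe.

Try dropping the E64, which can delay and scatter vacuole rupture and isn't needed to score it. Not every lab sees this, so compare split preps with and without it before handover.

Next, fix the washout, because residual ML10 delays rupture. Use one concentration (around 25 nM) from single-use aliquots, identical wash numbers and volumes, and a fresh tube for the last wash. Start the clock at the first resuspension.

Then fix parasite age and medium, with a 1 to 2 hour invasion window, a constant ML10 hold of about 4 hours, and one batch of medium at pH 7.4.

Have the student blind-score a few old movies against a written definition of rupture. Some drift will remain, so always compare with a same-day control.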